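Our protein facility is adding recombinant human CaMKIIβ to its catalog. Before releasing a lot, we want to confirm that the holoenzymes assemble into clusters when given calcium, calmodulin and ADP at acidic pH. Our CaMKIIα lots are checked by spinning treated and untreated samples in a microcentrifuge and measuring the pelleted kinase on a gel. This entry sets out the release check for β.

1. Pre-clear the lot at 100,000 × g for 45 min at 4 °C, so old aggregates cannot inflate the pellets.
2. Prepare induced and non-induced samples, because some kinase pellets regardless of induction.
3. **Spin both at 100,000 × g for 30 min at 4 °C.** The 16,000 × g spin used for α misses most β clusters, probably because they are smaller or looser, and could fail a good lot.
4. Compare pellet/(pellet + supernatant) between samples, since only an increase over the control shows induced clustering. Expect a smaller increase than with α.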